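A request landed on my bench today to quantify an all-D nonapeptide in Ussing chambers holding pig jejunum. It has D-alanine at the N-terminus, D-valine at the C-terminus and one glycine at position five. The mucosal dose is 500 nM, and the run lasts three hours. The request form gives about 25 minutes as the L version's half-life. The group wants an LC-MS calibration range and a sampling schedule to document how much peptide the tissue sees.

Is there any reason to expect heavy loss? There would be if the chain ended in an unblocked glycine. Glycine has no mirror-image form, so brush-border enzymes can remove it from the end of an otherwise D peptide. For such a molecule I would start from only twice the L half-life and expect a different main fragment.

Here the only glycine sits in the middle, and both terminal positions hold D-residues. There is no exposed glycine to trim, and doubling 25 minutes would have no basis. I'll make the usual assumption that most of the parent will last the run.

First, I'll prepare standards in buffer that has been in contact with tissue, from 25 to 750 nM. That brackets the dose and matches the sample matrix. Standards and samples will get the same quench and internal standard, and I'll confirm that the lowest standard remains measurable after dilution.

Second, I'll sample at 0, 60, 120 and 180 minutes. Hourly points should be enough for a slowly changing concentration. If the group includes the L version, it will need earlier samples and much lower standards, since three hours is about seven of its half-lives.

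Third, I'll run a chamber without tissue to see how much peptide sticks to the apparatus, and collect serosal samples to look for transfer.

Fourth, I'll report each concentration as a percentage of the measured starting value, correcting for any replacement buffer.

Reports on D-peptide survival vary between labs, so I'll compare the first chamber's starting and final samples before committing the rest. If they agree within assay precision, the plan stands. If there is a clear drop, I'll examine adsorption and uptake and look for fragments before calling it digestion. For now, I'm booking the ordinary assay.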